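A bioinformatician would expect one gentle cleanup of sequencing reads to serve every assembly program. My reading says otherwise. Trinity does well on it, while SOAPdenovo-Trans needs stricter trimming to recover many of its genes, probably because it tolerates leftover errors badly.

Walking analysis has a version of this. Stability is estimated from a rising curve, but the rise lasts longer for foot pressure position than for vertical force, so one fitting window misrepresents one of them. Both times, uniform handling is uneven in its effects.

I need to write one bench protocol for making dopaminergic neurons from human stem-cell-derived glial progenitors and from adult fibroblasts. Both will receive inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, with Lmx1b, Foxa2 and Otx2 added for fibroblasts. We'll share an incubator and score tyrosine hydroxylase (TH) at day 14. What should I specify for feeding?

One protocol for two unlike inputs tempts me to pick one setting, which would shortchange whichever input it fits worse. My cells are the programs or signals, and my medium is the trimming or window. The standard NDiff227 with CHIR99021, SMAD inhibitors and valproate would make the glia look nearly useless. I couldn't repair that by reanalysis, so the protocol must branch before feeding.

For glia, I'll specify continuous 2 µg/mL doxycycline from the day after transduction, then B27/Neurobasal with growth factors from day 3, with the entire cocktail omitted. The evidence is modest, but I expect roughly twelve times the standard recipe's TH efficiency. For fibroblasts, I'll specify 1:1 DMEM/F12:Neurobasal with N2, keeping CHIR99021 and the SMAD inhibitors and leaving out only valproate.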